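If a honeybee extends her proboscis equally often to each odour from a rewarded blend, you would assume that she learnt them equally well. Dilute the odours, though, and a favourite can emerge. At full strength, even a poor memory is probably enough to set off the response.

Microbiologists meet something similar when they follow Yersinia secretion through a gene that is turned down once secretion is blocked. A compound can halve secretion and leave that gene unmoved, probably because the feedback needs a much deeper cut. In each case, the measurement stays flat while the thing we care about falls.

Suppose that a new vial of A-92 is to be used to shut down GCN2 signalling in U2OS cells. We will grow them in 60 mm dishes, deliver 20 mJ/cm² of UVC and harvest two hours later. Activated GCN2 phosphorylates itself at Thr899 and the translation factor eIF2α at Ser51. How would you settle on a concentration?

We need a measure of declining activity, and any candidate that tops out early will understate the decline. Thr899 looks the most direct, but it can behave like the proboscis and the feedback gene, staying strong after eIF2α phosphorylation is blocked. Perhaps a little activity suffices for it; that is untested. You would call the drug useless, or keep adding more.

What neither analogy tells you is that around 20 µM, A-92 can itself raise phospho-eIF2α. Experience varies among laboratories, so test this yourself. Compare vehicle with twofold steps from 1.25 to 20 µM, in irradiated and unirradiated dishes, measuring phospho-Ser51 over total eIF2α. Keep the lowest dose that abolishes the UVC response without raising the resting level, whatever Thr899 shows.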